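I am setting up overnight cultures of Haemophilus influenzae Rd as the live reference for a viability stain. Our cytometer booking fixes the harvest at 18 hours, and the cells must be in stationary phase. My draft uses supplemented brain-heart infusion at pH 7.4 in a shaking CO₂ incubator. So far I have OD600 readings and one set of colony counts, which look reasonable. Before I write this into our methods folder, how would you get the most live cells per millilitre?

I would aim for a starting pH of 9.0 and confirm it by plating. That may sound harsh, but H. influenzae grows well from there and lowers the pH as it goes. Expect around fourfold more viable cells at 18 hours than from near-neutral broth, most likely because the added alkali offsets acidic waste. Cautiously trying only 7.6 or 7.8 would leave the useful range unexplored.

**Prepare three broths.** For each, dissolve 3.7 g of powder in 90 ml of water and autoclave for 15 minutes at 121 °C. Let them cool first, so that you never heat sugars in alkali, then use 1 M NaOH to reach pH 7.5, 8.5 and 9.0. Top each up to 100 ml and pass it through a 0.22 µm filter.

**Supplement at the last moment.** NAD breaks down at high pH, so add it at 2 µg/ml, along with hemin at 10 µg/ml, when you are ready to inoculate. Withdraw a little to confirm the pH.

**Grow on your real schedule.** Put the same inoculum into 5 ml of each broth in vented tubes. Shake at 200 rpm and 37 °C under 5% CO₂ for 18 hours.

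**Decide from colonies.** Read the final pH, spread serial dilutions on chocolate agar, and multiply colonies by the dilution factor, then divide by the millilitres plated. Do this on three different days and keep the broth with the most survivors. Your OD600 readings cannot make this choice, since dead cells also scatter light.

The evidence for 9.0 is narrow, so let your own counts have the last word. Recheck if your booking moves or you switch to room air, because CO₂ itself acidifies broth. Make sure growth pH does not alter staining. Finally, this plan excludes ornithine-supplemented broth, in which strains with ornithine decarboxylase raise the pH themselves and can die almost completely.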